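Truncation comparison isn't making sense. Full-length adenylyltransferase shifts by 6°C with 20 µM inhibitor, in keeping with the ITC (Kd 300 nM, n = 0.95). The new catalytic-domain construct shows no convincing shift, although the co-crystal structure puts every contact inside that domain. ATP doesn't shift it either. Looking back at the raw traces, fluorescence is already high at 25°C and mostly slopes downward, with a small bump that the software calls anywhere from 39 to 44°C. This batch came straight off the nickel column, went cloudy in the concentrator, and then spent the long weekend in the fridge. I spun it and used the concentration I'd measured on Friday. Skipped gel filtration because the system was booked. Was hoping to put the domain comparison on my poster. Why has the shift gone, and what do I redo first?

Your catalytic-domain sample is most likely unfolded or aggregated, so there is no proper melt for the inhibitor to shift. High starting fluorescence means the dye is already finding exposed hydrophobic surface, and the clouding and lack of an ATP response fit that. The 39 to 44°C calls aren't usable Tms, and they say nothing against your structure.

Redo the prep first. Run gel filtration straight after the nickel column, keep the peak at the expected size, and melt it that day. If the system is booked, use a desalting column and a hard spin. Use the full-length protein's buffer, and skip concentrating, since you only need 2 to 5 µM. Measure the concentration just before plating. Run both constructs in triplicate with matched DMSO, 20 µM inhibitor, or 1 mM ATP plus 5 mM magnesium chloride, and include wells without protein.

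That should separate the possibilities:

- If you get a low baseline, a clean transition and a shift, the old batch was damaged by handling. You probably also loaded less than you thought, since Friday's reading included protein you later spun out.
- If fresh protein still starts high or elutes in the void, the truncation itself is probably unstable. Try expression at 18°C and a small pH and salt screen with 5 to 10% glycerol. Failing that, use the structure to choose boundaries that avoid cutting a helix or exposing a hydrophobic interface.
- If it melts cleanly but still won't shift, check activity and run ITC with about 10 µM protein and 100 µM inhibitor. Only lost binding in well-folded protein would suggest that the rest of the enzyme helps shape the pocket.

If the protein is active and runs well on the column but the dye background stays high, switch to nanoDSF or ITC.

For the poster, the full-length shift, ITC and co-crystal structure already make a solid story. Add the domain comparison only if the fresh prep behaves, and otherwise describe it as in progress.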